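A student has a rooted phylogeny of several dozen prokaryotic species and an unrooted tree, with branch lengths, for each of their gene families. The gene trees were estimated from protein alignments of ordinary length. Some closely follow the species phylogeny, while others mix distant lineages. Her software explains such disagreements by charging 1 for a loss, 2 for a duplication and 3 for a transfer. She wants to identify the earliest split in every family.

**Question 1. Should she simply accept the cheapest root under these settings?**

No. When parsimonious reconciliation is used for rooting, she should charge 1 for a loss, 2 for a duplication and 5 for a transfer. It is tempting to think that a common event deserves a low price, but the higher charge gives better roots even when transfer is frequent. Charges above 5 are untested, and better roots need not mean better event counts. Furthermore, repricing cannot rescue families with many transfers. Their roots slide toward the tips and can become little better than guesses. Errors in the estimated topology add further displacement.

**Question 2. How should she decide on a root for each family?**

She first applies minimal ancestor deviation (MAD), which is far less sensitive to both problems. For a trial root, each pair of leaves i and j has an ancestor a and a deviation 2d(a,i)/d(i,j) − 1, where d is path length. MAD selects the position that minimizes the root mean square of these deviations.

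She then reconciles each MAD-rooted tree with the species phylogeny and calculates transfers per leaf. Up to about 0.05, she switches to the reconciliation root at costs 1/2/5. For a nearly error-free tree, she can go up to about 0.1. Otherwise the MAD root stands. Thus a 60-leaf family with two transfers is rerooted, whereas one with eighteen is not. The boundaries are approximate because the counts depend on costs and tree error.

**Question 3. How can she tell whether the roots are sensible?**

She divides the number of leaves on the smaller side of each root by the number on the larger side. Across widely distributed families, this balance should resemble that of the species phylogeny, if transfers seldom cross its deepest split. Values far below it suggest tipward roots, although balance is only indirect evidence. A slightly higher reconciliation cost is no reason to discard a MAD root, but strong departure from a molecular clock is a reason for caution.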